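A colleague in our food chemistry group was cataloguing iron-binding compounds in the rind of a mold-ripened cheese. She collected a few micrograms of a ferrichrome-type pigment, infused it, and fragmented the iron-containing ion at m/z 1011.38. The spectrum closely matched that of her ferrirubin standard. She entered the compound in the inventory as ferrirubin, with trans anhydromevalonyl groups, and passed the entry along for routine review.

The match supports the compound family, but ferrirhodin, the cis isomer, would have matched too. Telling them apart by fragmentation requires the metal-free molecules.

She should treat a little of the pigment, and her standard in parallel, with excess aqueous 8-hydroxyquinoline at 60 °C for 30 minutes. Five chloroform washes and C18 cleanup of the water phase should leave a ligand with [M+H]⁺ at 958.47. She can then fragment it in the ion trap, bracketing 35% normalized collision energy.

The entry stands if the pigment gives a busy spectrum with an intense 828.399, which marks departure of an internal hydroxyornithine (130.074 Da) without any acyl group. It should read ferrirhodin if repeated 112.052 Da acyl losses dominate, at 846.42, 734.37 and 622.32. That isomer also gives a slight 828.410 from losing acyl and water, so a nominal 828 alone proves nothing.

The inventory should state that MS/MS supplied the geometry. Because the rule is empirical and lightly tested, an in-between result calls for a cis standard as well.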